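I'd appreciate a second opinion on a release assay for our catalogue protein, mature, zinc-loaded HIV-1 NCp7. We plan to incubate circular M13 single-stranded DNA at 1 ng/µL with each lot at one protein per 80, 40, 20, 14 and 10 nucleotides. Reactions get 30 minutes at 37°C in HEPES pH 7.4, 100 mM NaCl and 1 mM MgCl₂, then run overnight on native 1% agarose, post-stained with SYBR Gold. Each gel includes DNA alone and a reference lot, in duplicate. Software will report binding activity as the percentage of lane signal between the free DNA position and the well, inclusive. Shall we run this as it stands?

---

DNA at 1 ng/µL is about 3 µM in nucleotides, so the protein runs from roughly 40 to 300 nM. NCp7 should bind appreciably at those concentrations in 100 mM salt. The incubation contains no chelator to strip zinc, and SYBR Gold is sensitive enough for the load. With a footprint of about seven nucleotides, maximum coverage runs from 9 to 70 percent, so most of the series lies well below the saturation that favours large aggregates stuck in wells.

The readout assumes that partly coated circles migrate more slowly than free ones. M13 has roughly 7,000 nucleotides, giving about 90 to 700 small proteins per circle. At the lower doses these nominally cancel only a tenth to a quarter of the charge, and the effective loss is smaller because they displace counterions. Their mass matters less in agarose than the dimensions of the coil. NCp7 is a strong annealing and condensing protein, able to draw distant parts of one circle together, and at about 0.4 nM circles this internal compaction should be favoured over joining separate molecules.

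Reduced sieving could therefore outweigh the lost charge, making active complexes run ahead of free DNA over much of the titration. This seems more likely than not, although the crossover to retardation cannot be calculated from these figures. That signal would fall outside the software window. Moreover, a window that literally includes the free band scores DNA alone at nearly 100 percent, so good protein could score below inactive protein. A reference lot would reproduce the error without correcting it.

The assay should not run with this scoring. Keep the reactions, but first inspect whole-lane profiles of the reference titration, including the region ahead of free DNA. Then define activity by the dose that displaces signal from the free band in either direction, relative to the reference lot.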